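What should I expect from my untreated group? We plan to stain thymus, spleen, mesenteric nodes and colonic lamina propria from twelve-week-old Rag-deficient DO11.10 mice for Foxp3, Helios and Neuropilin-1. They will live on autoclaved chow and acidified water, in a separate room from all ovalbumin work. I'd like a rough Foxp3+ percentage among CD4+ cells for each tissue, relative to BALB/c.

Stray ovalbumin from treated cages is the obvious fear, but your separate room answers that.

The less obvious issue is that you are withholding one specific trigger from a system rich in possible stand-ins. If any can do the same job, "untreated" samples will already show the response. Tobacco cell extract offers an example: it can put an unnatural amino acid into protein without the engineered loading enzyme, probably because native enzymes take over.

Here the likely stand-ins are food and microbial antigens, met in a tissue where TGF-β and retinoic acid favour Treg conversion. Your colon value could thus be far above zero, tempting you to blame the stain or, later, to conclude that antigen matters little.

Expect essentially nothing in thymus, and values far below BALB/c in spleen and even mesenteric nodes. The lamina propria, though, can exceed the wild-type figure of about 10–30%. Other labs' results are mixed, so treat this as a possibility to test.

Measure every tissue separately, with absolute counts, since a large fraction may be few cells. Add littermates put on purified casein diet before weaning, which should lower such a background but may not abolish it, and confirm that the cells carry the transgenic receptor. They can match wild-type Tregs for Helios, Neuropilin-1 and even Treg-specific DNA demethylation, so judge their origin by examining the thymus itself.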